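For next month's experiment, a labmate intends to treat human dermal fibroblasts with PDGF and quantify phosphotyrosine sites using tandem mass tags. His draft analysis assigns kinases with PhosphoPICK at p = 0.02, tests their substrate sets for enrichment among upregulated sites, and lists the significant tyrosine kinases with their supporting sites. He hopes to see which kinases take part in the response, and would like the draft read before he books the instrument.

Using one strict cutoff is standard practice, and it can mislead when tightening leaves kinases with increasingly similar substrates. Human tyrosine kinases behave that way in GPS 5.0, which is why comparisons made with that tool need both its 15% and 4% false-positive rates.

This draft uses PhosphoPICK. There, a tighter cutoff reduces overlap for human tyrosine kinases as well as for serine/threonine kinases. His choice of p = 0.02 both limits false positives and helps separate the kinases, so it is the right starting point and he has no need for a parallel loose run.

He should filter at that value, note how many measured sites retain a kinase, since some will drop out, and carry out the enrichment against his quantified phosphotyrosines. His planned table of supporting sites will show whether any hits rest on the same evidence, in which case those kinases stay on the list together. I would approve the analysis as drafted and tell him to book the instrument.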